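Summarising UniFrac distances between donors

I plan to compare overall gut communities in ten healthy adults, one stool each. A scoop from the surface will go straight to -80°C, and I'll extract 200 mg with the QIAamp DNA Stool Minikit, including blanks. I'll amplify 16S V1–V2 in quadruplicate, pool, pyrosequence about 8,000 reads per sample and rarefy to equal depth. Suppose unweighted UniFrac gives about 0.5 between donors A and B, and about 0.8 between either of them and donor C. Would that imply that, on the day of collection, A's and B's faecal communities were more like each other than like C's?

Each donor is represented by a single surface scoop, and stool is not perfectly mixed. Because unweighted UniFrac scores lineages as present or absent, it is worth asking whether a scoop taken a centimetre away could have changed the ranking.

For that to happen, neighbouring parts of one stool would need to contain substantially different sets of lineages. Local patchiness mostly changes the proportions of the same organisms, since all the material has passed through the same colon, and 200 mg contains roughly billions to tens of billions of cells. Some rare lineages will drop in or out of detection at 8,000 reads, so even replicate scoops would not give a distance of zero. However, different adults carry distinct sets of resident bacteria, and those differences normally well exceed the variation within a stool. Moving the scoop could nudge your distances, but is very unlikely to close a gap of 0.3. Identical handling and rarefaction also put the three samples on the same footing.

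So yes, A's and B's faecal communities on that day were more like each other than either was like C's, in terms of which lineages were detected. About half of the phylogenetic branch length found in A and B together is shared between them, whereas only about a fifth is shared when either is paired with C.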